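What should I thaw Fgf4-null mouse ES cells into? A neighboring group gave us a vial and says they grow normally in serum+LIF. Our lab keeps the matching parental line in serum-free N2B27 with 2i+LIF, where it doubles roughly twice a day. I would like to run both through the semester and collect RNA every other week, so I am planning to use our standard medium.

Thaw them onto fibronectin in your 2i+LIF supplemented with 10% fetal bovine serum, and maintain them that way. Without serum, Fgf4-null cells can become very slow over extended culture in 2i+LIF, despite MEK already being blocked. Your neighbors' good growth in serum+LIF does not exclude this.

Take the serum away at least a day before each RNA collection, since it contributes signals of its own, and consider treating a parental control identically. The effect has been described only informally in one background, so log your counts all semester.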